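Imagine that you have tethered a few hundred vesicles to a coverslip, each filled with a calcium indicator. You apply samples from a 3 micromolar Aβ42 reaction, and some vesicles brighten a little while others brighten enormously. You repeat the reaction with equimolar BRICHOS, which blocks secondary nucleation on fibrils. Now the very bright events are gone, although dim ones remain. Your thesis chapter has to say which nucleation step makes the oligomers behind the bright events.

Many of you will answer secondary nucleation. But blocking fibril surfaces leaves primary production running, so a total loss should make you suspicious. The chaperone can also neutralise oligomers after they form. Your bright species could be primary, and the dim survivors could be the real secondary product. So far, you can write only that the bright activity was abolished and its origin is unresolved.

To go further, sample from early lag to plateau. Fit each histogram of ions per event as a weighted sum of two normalised references, taken where each population dominates. The weights give you two time courses to lay over fibril mass. A substantial rise ahead of the fibrils suggests primary formation.

Next, add about 2% seeds and check that the lag largely vanishes. Secondary products should now dominate, while primary ones become scarce. Then try a chemically unrelated secondary-nucleation inhibitor, which should spare a primary population. Finally, add BRICHOS to preformed aggregates. If the bright events disappear there too, it acts after formation. Name a pathway in your chapter when these tests agree.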